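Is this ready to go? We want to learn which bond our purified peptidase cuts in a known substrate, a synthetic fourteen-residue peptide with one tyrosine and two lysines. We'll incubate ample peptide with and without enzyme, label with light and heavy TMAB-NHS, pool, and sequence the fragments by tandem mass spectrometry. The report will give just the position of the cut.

Most people would ask about truncated peptides left from synthesis, but your enzyme-free tube will reveal those. I also considered the labeling, since a reactive step can turn part of a sample into unintended forms. TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys, unevenly between tags. When cleavage is inferred from intensity ratios, one therefore searches for those products and excludes all peptides with those residues, modified or otherwise.

Your tyrosine may well pick up some iodine. To mislead you, though, that would have to affect the quantity you report, and you are reading where fragments end. Iodinating part of a fragment weakens its peak without moving its ends. Go ahead as planned, and use the tyrosine-containing fragment along with the other to assign the bond.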